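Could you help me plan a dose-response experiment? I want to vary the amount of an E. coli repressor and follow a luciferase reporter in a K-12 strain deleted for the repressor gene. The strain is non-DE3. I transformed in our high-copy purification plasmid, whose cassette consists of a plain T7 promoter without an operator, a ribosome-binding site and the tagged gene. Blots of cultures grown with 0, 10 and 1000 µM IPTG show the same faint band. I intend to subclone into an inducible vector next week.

A constant faint band like this usually comes from background transcription of the plasmid by host polymerase. With a high-copy T7lac vector, expression can follow IPTG even without T7 polymerase, and subcloning before a low-dose titration would be premature. Your cassette has no lac operator, however, so IPTG has no repression to relieve there. The flat response is what you should expect.

Go ahead and subclone under a regulated promoter that E. coli polymerase recognizes. Choose inducer doses by immunoblot, and measure luciferase alongside empty vector at each dose.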